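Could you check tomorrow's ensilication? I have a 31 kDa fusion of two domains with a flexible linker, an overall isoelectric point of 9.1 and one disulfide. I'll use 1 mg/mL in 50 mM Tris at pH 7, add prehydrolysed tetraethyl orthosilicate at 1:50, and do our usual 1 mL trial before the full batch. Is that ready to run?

A stock recipe applied to a new subject makes me pause, because anything far from its preferred conditions can seem incapable. The repair enzyme APE1, for example, barely cuts peptide-bearing DNA damage in its usual buffer, though it can in another.

That trouble requires a mismatch. In ensilication, acidic or near-neutral proteins can give no filterable powder in Tris, even with a basic domain attached, probably because they attract silica poorly. For them I'd start with 50 mM glycine at pH 7.4.

Your whole fusion, however, has an isoelectric point of 9.1, just where Tris works. Go ahead as written, then collect the full batch on a 0.7 μm glass-fibre filter, wash, and dry for 24–48 hours.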